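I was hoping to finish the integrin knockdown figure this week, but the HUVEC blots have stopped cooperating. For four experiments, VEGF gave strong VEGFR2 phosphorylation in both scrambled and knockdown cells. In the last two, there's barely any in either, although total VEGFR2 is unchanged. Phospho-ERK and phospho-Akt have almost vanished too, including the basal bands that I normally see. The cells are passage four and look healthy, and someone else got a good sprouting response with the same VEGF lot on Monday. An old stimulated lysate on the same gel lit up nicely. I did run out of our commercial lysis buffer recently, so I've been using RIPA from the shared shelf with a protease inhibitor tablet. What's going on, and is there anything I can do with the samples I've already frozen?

Your new lysis mix almost certainly lacks phosphatase inhibitors. Many commercial buffers include them, whereas plain RIPA and protease tablets generally don't. Losing three phospho signals, including the basal bands, while total receptor stays normal fits dephosphorylation in the tube. The old lysate clears your antibodies and transfer, and the sprouting result argues against bad VEGF.

Unfortunately, the frozen lysates can't be rescued for phospho measurements, because adding inhibitors now won't restore the phosphate. Keep them for confirming integrin knockdown and measuring total VEGFR2, ERK and Akt. Exclude both runs from the phospho analysis and record why.

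For the repeat, I'd borrow or reorder the original buffer so that it matches your first four experiments. Otherwise, use fresh RIPA with the protease tablet and a phosphatase cocktail such as PhosSTOP. You can also make your own with 1 mM activated sodium orthovanadate, 10 mM sodium fluoride and 10 mM β-glycerophosphate, added just before use. Rinse with ice-cold PBS, lyse on ice, spin at 4°C and heat in sample buffer promptly.

To confirm the cause without spending a transfection, stimulate three wells of ordinary HUVECs as usual. Lyse one in your current mix, one with phosphatase inhibitors added, and one directly in hot SDS sample buffer. Signal in the last two settles it. If only SDS works, replace the shared RIPA and check the inhibitors, or simply harvest in SDS and sonicate briefly. In the unlikely event that all three fail, try a fresh VEGF aliquot and fresh medium, then another thaw.

If you need more replicates, start the next knockdown today so that it's ready when the test is done. But your four good experiments may already be enough to finish the figure this week.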